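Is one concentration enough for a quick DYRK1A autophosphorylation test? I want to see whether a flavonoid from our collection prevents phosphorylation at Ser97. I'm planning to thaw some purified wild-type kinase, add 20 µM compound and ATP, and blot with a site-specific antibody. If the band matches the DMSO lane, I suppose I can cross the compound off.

You could cross off a real inhibitor that way, at any concentration. Ser97 gets its phosphate during folding, and ATP adds essentially none to purified wild type, so the lanes would match regardless. Neither phosphatase treatment nor colder expression rescues it.

Make DYRK1A Y319E in E. coli, inducing for 24 hours at 6 °C. That protein does gain p-Ser97. Pre-incubate with your flavonoid, add ATP, and compute (compound − no ATP)/(DMSO − no ATP). If it inhibits, confirm on wild type by adding it to cells before you induce expression.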